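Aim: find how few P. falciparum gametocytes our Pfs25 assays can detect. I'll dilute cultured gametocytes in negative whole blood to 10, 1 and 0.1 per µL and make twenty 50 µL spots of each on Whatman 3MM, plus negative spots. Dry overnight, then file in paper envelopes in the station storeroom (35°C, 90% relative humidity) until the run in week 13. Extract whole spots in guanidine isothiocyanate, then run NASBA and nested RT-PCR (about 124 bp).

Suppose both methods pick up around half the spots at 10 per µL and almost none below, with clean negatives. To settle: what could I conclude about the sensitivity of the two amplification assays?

I'll start with what goes onto the paper. A 50 µL spot holds about 500, 50 or 5 gametocytes at these dilutions. Even at the lowest, fewer than 1% of spots should be empty by chance. Pfs25 RNA is abundant in mature females, so 500 reasonably mature gametocytes should supply many thousands of templates. Ordinary extraction losses and testing only part of the eluate shouldn't make half of those spots negative. With two different amplification chemistries failing at the same level, I suspect something upstream of both.

Is it the untreated paper? Whatman 3MM has nothing to inactivate nucleases, but it preserves RNA usefully when kept dry, because degradation needs water. The paper alone seems unlikely to explain so large a loss.

These spots won't stay dry, though. Paper envelopes admit water vapour, and at 90% humidity the salts and proteins in dried blood take it up readily. That leaves damp blood at 35°C for about three months, allowing nuclease activity, hydrolysis and probably mould growth. Heat and ageing may also make the blood harder to extract. A 124 bp target tolerates some fragmentation, but I wouldn't expect it to escape this, and guanidine cannot repair earlier damage. Such assays can ordinarily detect roughly 0.1 gametocytes per µL or fewer in well-preserved blood, so the apparent shortfall is about a hundredfold, which this storage could plausibly produce. Clean negatives say nothing about that loss.

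I could therefore conclude only that the whole workflow, including that storage, detects about half the samples at 10 per µL. Most likely the RNA has degraded, and I could neither assign that limit to the assays nor call them equally sensitive. I'd seal thoroughly dried spots in foil bags with desiccant and humidity indicators, ideally at −20°C or colder, and also extract fresh spots and liquid aliquots at the outset, adding dilutions below 0.1 per µL. A storeroom set would then measure the storage loss separately.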